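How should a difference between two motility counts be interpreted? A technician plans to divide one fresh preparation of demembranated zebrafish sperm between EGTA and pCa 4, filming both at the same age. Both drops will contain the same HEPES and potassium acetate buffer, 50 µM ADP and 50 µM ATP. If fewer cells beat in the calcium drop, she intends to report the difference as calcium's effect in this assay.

Both drops contain just 50 µM ATP. Higher ATP lowers reactivation in demembranated zebrafish sperm, especially at pCa 4, but here neither ATP nor its ratio to ADP is raised.

Each cell either beats or stays still, so k beating cells among n give a fraction p = k/n, with estimated variance p(1 − p)/n. The drops differ only in calcium condition, so its effect is d = p(calcium) − p(EGTA). Independent variances add, making the standard error the square root of their sum. She should report d with that error, as intended.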